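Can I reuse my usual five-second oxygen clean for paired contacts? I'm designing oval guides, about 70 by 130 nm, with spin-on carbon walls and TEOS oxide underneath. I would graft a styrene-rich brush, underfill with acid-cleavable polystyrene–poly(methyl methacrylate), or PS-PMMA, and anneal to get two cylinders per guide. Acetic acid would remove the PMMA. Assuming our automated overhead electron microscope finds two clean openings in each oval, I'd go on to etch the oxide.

**Best answer:** Look from the side before committing. With those materials in underfilled, round 75 nm guides, a plug tens of nanometers thick stays below the opening and is invisible from above. I can't promise ovals do the same, but if they do, a clean meant for thin brush could leave both contacts blocked.

Cut a few cross-sections through both pores for transmission electron microscopy, and include guides that received only brush. If you see just a thin coating, keep your five seconds. If both samples have thick deposits, improve the brush rinse and cut again. If only the copolymer sample does, divide the thicker plug by the in-hole rate of a directional oxygen etch and add overetch. Make sure enough mask will survive, especially between the pores.

**Follow-up:** Why would polymer get stuck there, and would a different explanation change what I do?

**Reply:** Probably because the brushed carbon prefers PS while the brushed oxide prefers PMMA. In simulations, that pairing pulls PMMA to the floor and traps PS under the cylinder. Confinement, fill depth, pooled brush or undissolved PMMA could also be responsible. Sectioning and timing the etch apply regardless, but prevention depends on the cause.

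To explore prevention, coat flat wall and floor samples, with and without brush, with lamellar PS-b-PMMA at 1.25 times its period. Anneal at 230 °C and inspect optically. With PS at the free surface, islands mean PS wetting and pits mean PMMA wetting. Bare oxide is your PMMA-wetting reference.

If the floor prefers PMMA, first try a neutral or PS-wetting floor, a remedy that rests on simulations, and section again. Otherwise, or if plugs persist, vary fill depth and acid time. For this run, etch according to your sections.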